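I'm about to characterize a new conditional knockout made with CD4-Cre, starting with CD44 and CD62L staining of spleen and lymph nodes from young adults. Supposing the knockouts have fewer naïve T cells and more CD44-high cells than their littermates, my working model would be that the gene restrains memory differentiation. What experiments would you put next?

Your model assumes that those CD44-high cells are mutant, so test that first. Cells that evade Cre deletion can populate this compartment in either lineage, even early in life, and surface markers won't reveal them.

Using mice of the age you phenotype, purify naïve, CD62L+CD44+ and CD62L−CD44+ fractions of both CD4 and CD8 cells. Amplify the floxed and deleted alleles from each fraction's DNA. Outgrowth of undeleted cells means that the mutants are disappearing or being outcompeted. Count only the deleted portion of mixed fractions, and pursue altered differentiation or homeostatic expansion where deletion is complete.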